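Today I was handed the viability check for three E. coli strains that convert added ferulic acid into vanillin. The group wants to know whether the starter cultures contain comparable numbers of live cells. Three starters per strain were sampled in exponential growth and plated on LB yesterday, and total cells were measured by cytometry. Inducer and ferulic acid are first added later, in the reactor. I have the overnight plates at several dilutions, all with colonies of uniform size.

The first thing to settle is what the cells were experiencing when they were sampled, because that decides whether I can read the plates today. These were growing exponentially, with neither inducer nor substrate. They were making no vanillin, so I can count them as ordinary healthy cultures.

I would think differently about samples taken during production. Cells stressed by their own product can keep giving new colonies for days, and related strains can have different delays. I would then follow each count until it leveled off, to avoid mistaking slow recovery for death. That source of injury is missing from these starters, and the uniform colonies fit with that. I will do the routine calculation.

1. I will choose plates with roughly 30–300 well-separated colonies for each starter and count them this morning.
2. I will confirm the volume spread and the dilution against the plating record, and check that neighboring dilutions are broadly consistent.
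3. I will calculate CFU/mL as colonies divided by the product of milliliters plated and the dilution fraction. For 0.1 mL of a millionfold dilution, that means multiplying the count by ten million.
4. I will divide each result by that starter's total cells/mL. Healthy cultures should come close to one CFU per cell. If one falls well short, I will check the dilutions and cytometer gating first.
5. I will summarize the three independent starters for each strain with a mean and spread, then judge the differences between strains against the variation within them.
6. I will send the group the concentrations and culturable fractions today, stating the medium, incubation time, and sampling stage.

My note will make clear that these numbers describe the cultures before production begins. That answers the question I was asked, and I see no reason to hold up the reactor work for further counts.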